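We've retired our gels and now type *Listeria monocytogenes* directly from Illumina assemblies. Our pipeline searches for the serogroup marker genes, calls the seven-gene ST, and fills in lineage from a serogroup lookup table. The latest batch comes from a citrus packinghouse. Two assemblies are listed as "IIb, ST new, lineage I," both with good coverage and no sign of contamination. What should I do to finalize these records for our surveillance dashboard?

Change those two lineage fields to "unconfirmed (I or III possible)" and let the rest of the genome decide. A software marker search has the same blind spot as the PCR it imitates. It can correctly detect ORF2819 and return IIb for a lineage III strain, whatever the coverage. Lineage III can be plentiful in fruit facilities, so a new ST there should bypass your lookup table.

First, check whether either profile shares six alleles with a member of an established clonal complex. If so, it normally inherits that lineage. Otherwise, calculate core-genome MLST allele differences among your isolates and reference genomes spanning all four lineages, and generate a neighbor-joining tree. Publish a lineage once the clustering is clear. Store the marker pattern in a separate field, and never let it override the tree or supply a serotype.

Lineage I may well be confirmed, as it is the usual answer for IIb. The mismatch rate is poorly known, so check your earlier novel STs the same way.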